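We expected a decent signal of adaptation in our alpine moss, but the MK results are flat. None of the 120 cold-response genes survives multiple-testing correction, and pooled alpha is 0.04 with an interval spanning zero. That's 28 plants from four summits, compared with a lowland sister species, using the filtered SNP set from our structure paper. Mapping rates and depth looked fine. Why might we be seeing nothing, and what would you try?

I'd suspect the SNP set first. Structure filters usually remove rare variants and thin for linkage, and if the set was called only in the alpine plants, fixed differences from the sister species will be missing. That can gut an MK table and bias alpha either way. Look at the filtering commands and total Dn, Ds, Pn and Ps. Only a handful of sites per gene, or almost no divergence, would point here.

Go back to the reads and call both species together, keeping invariant sites, with no pruning, minor allele frequency or Hardy-Weinberg filter. Start with depth of at least 8 to 10 and 80% of samples called, using the same mask for polymorphism and divergence. Call gametophytes as haploid unless the species is polyploid, and collapse clonemates.

If it stays flat, I'd consider these in order:

- Power may be too low. Single genes rarely survive correction, especially with a close sister species. If divergence is sparse or many polymorphisms are shared, add a more distant outgroup, which also lets you assign changes to the alpine branch. Test the 120 as a set against background genes matched for length and expression, bootstrapping over genes.
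- Slightly deleterious variants may be masking adaptation, as is common in small, isolated populations. Plot alpha against derived allele frequency. If it rises, use asymptotic MK or Grapes, or a 15 to 20% cutoff when counts are thin.
- Pooling summits may be hiding local adaptation, since an allele fixed on one summit counts as polymorphism. Compare pooled and per-summit results, bearing in mind that about seven plants each will be noisy.

MK mainly detects repeated amino acid fixation, so it misses regulatory, polygenic and very recent adaptation. If the rebuilt analysis still gives a tight interval around zero, report that and try divergence and sweep scans including promoters, or compare cold-induced expression between the species in a common garden.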